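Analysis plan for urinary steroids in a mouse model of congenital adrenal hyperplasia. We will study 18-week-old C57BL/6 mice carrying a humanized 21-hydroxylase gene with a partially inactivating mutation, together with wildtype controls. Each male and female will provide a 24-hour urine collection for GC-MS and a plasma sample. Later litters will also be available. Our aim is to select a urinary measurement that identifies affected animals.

Adult mice do not express adrenal CYP17A1, so these mutants will accumulate progesterone where patients accumulate 17-hydroxyprogesterone. Simply removing the 17-hydroxyl from the human urinary markers would still miss our target, because it ignores the extensive hydroxylation that occurs in mice.

The primary analyte in both sexes will therefore be tetrahydroprogesterone with three extra hydroxyl groups, provisionally assigned to carbons 6, 11 and 16. Tetrahydrocorticosterone will be analyzed as supporting evidence in females, in which deficiency lowers it. It will play no part in classifying males, because even wildtype males excrete no detectable amount.

For discovery, we will acquire full scans of methyloxime-trimethylsilyl derivatives and contrast the genotypes separately by sex. Peaks will be retained whether or not they match a human reference library.

The candidate must be enriched in mutants and consistent with C21H34O5, of nominal mass 366. Allowing 29 per ketone and 72 per hydroxyl, one ketone and four hydroxyls give a derivative of mass 683. We will extract that ion and the predicted fragments at m/z 652 and 562. Because tetrahydrocortisol has an identical formula, acceptance will also require review of the entire spectrum and the retention index.

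Quantifier and qualifier ions will be fixed only after the spectrum has been observed. Unless an authentic standard becomes available, we will label the structure tentative and the concentrations semiquantitative. We will make no claim about stereochemistry.

Male and female cutoffs will be derived from the first animals and applied unchanged to later genotyped litters. We will report misclassifications and agreement with plasma progesterone. This validation is required because existing evidence is limited to one line at one age, with no established diagnostic accuracy. Any extension to another age, strain or mutation will begin with new full scans, and the marker will not be applied to human samples.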